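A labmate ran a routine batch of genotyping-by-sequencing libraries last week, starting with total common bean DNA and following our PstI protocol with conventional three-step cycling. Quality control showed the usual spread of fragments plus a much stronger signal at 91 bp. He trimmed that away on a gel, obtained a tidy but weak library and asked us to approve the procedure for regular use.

The tidy trace proves little, because gel selection hides short products whatever their origin. Although this one resembles primer dimer, it most likely depends on bean mitochondrial DNA, and it consumes PCR reagents before any trimming. Imperfect binding of the Illumina primers is the suspected, unproven mechanism. We recommend releasing organelle DNA from ground tissue with buffered 0.5% Triton X-100, collecting nuclei at 200 g for 10 minutes and extracting those. He should also replace three-step cycling with 95°C and 72°C holds of 20 seconds each, then judge success before cutting the gel.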